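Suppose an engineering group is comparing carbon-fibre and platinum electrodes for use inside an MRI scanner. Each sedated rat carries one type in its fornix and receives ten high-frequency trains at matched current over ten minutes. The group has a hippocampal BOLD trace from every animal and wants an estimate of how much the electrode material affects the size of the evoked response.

Most people would subtract the two group means, perhaps omitting the first train. Consider what those means contain.

In roughly half of sessions, the first train leaves a prolonged hippocampal signal, probably from afterdischarges, and late responses are also larger. Let the late amplitude be A after a brief first response and A + D after a prolonged one. A group with prolonged fraction p averages A + pD. If one material adds T, then:

Group difference = T + (p1 − p2) × D.

Omitting train one leaves D intact. With about ten rats per group, chance typically makes the extra term about 0.2 × D. Within one state, however, p1 equals p2, and the term vanishes.

Hence, blind to material, classify sessions by first-response recovery time, using traces with slow elevations preserved. Compute 100 × (signal / baseline − 1) against each train's preceding 12 seconds, average trains five to ten per rat, and compare materials within state.

Material could itself change p and bias that comparison, so also report counts and the pooled difference. Evidence comes from small medetomidine-sedated groups, so split only if two clusters appear, and verify electrophysiologically where possible.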